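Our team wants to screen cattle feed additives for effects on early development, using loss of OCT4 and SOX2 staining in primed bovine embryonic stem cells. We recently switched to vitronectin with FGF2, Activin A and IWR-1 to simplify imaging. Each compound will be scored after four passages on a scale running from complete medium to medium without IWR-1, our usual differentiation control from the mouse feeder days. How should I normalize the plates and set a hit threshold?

Your differentiation control was validated on feeders, and it may not work on vitronectin. IWR-1 seems to oppose WNT supplied by the fibroblasts. With FGF2 and Activin A on vitronectin, expect both markers to survive four passages of withdrawal. The two ends of your scale would then coincide, and you would be dividing by noise. Not every lab sees the same behavior, so qualify the controls first.

1. Maintain two or more adapted lines in N2B27 containing 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1.
2. Set up IWR-1 alone, the WNT activator CHIR99021 alone at 3 µM, both compounds, and neither. Alongside, withdraw IWR-1 on feeders to confirm the old response.
3. Carry everything through four to five passages, splitting 1:5 to 1:10 every three to four days with 10 µM Y-27632 at plating.
4. Count cells and score double-positive nuclei. Monolayer growth alone does not mean differentiation.
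5. Look for loss with CHIR99021 alone and retention in the other three arms. That qualifies CHIR99021 without IWR-1 as your marker-loss control. If withdrawal alone causes loss, keep the inhibitor and check for feeder carryover or endogenous WNT.
6. Choose the screening medium. IWR-1 could hide additives that activate WNT, so omit it during exposure if your lines tolerate that.
7. On each plate, calculate effect = 100 × (V − X)/(V − P). Here X is the test well's double-positive fraction, V is the vehicle mean in screening medium, and P is the mean for CHIR99021 alone.
8. Provided the controls separate clearly, flag wells more than three vehicle standard deviations below V, check for cell death, and retest them.

Keep IWR-1 in your stock cultures. Support for omitting it covers only short-term growth and staining, so you would first need to verify prolonged stability, karyotype and differentiation capacity without it.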